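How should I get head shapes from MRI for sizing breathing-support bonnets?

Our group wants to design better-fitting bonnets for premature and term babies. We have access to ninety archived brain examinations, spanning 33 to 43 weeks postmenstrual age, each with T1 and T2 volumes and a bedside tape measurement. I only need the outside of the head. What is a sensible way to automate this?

The usual choice is to feed both volumes to FSL Betsurf, but in newborns the extra contrast can damage the fit. Relative to T1 alone, average error can almost double and the 95th percentile can more than double, in term babies as well as premature ones. Weak scalp contrast on T2 may draw the surface off the true edge, although that explanation is untested.

Even T1-only Betsurf can miss by around a centimetre in places. Automatic thresholding tends to be as accurate on average with far smaller worst errors, so I would proceed as follows.

1. Discard examinations in which the scalp is cut off or its outline is distorted by motion or swelling. In a brain archive, cropping may cost you half.
2. Split each T1 at the intensity that maximises w0 × w1 × (m0 − m1)². Here w0 and w1 are the proportions of darker and brighter voxels, and m0 and m1 are their mean intensities.
3. Fill the head mask axially, coronally and sagittally, then keep its outermost single layer of voxels. Also run T1-only Betsurf for comparison.
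4. Outline roughly three babies by hand at each of four ages. Ask other raters to redo a couple so that you know how closely people agree.
5. Find nearest-boundary distances from manual to automatic surfaces and back. Plot each baby's mean, 95th percentile and maximum against age.
6. If the means are similar, take the method with the smaller tail errors. Use T2 only if this same check shows a benefit.
7. Compare model circumferences with your tape values. A correlation around 0.9 is attainable, but check for a constant offset too, as that would shift every bonnet size.

The evidence behind this advice is narrow, and outlines drawn on T1 may flatter T1 methods, so treat those error sizes as approximate.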